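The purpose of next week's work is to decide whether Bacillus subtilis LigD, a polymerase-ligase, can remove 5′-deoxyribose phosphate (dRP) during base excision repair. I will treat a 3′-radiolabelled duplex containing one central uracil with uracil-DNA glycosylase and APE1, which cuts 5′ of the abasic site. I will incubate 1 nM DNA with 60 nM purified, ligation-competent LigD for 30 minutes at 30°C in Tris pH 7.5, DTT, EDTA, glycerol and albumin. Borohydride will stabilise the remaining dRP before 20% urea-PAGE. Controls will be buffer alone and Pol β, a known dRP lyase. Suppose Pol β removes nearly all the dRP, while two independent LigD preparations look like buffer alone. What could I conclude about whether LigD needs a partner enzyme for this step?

With 60 nM LigD and 1 nM DNA, no turnover is needed. If I could detect 10% removal in 30 minutes, a blank result would imply a rate below about 0.004 per minute, or a half-life above three hours. Even if only a tenth of the protein were active, it would exceed the substrate sixfold, so too little enzyme or time is an unlikely explanation.

The dRP group is labile, and Tris can react with its aldehyde, but a clear difference between buffer and Pol β would show that cleavable substrate survived and that the gel resolved the product. That disposes of a general assay failure, although it only shows that the conditions suit Pol β.

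EDTA worries me more. At a typical millimolar concentration, it would exceed LigD more than ten thousandfold and strip away exchangeable magnesium or manganese. Omitting metal is conventional because dRP lyases use a lysine to form a Schiff base, followed by elimination, and that chemistry needs none. But LigD must first bind and position the nick. Its polymerase and ligase domains both use divalent metals, and productive engagement could depend on metal or on prior gap filling. If the dissociation constant rose from 10 nM to 10 µM, occupancy would fall from about 86% to 0.6%, enough to hide a modest activity. Ligation competence is established with metal present, and two preparations would share the same handicap.

Moreover, B. subtilis LigD does have intrinsic dRP lyase activity, associated with its ligase domain. I would therefore strongly suspect a false negative, though I am less sure that EDTA would be its cause.

You could conclude only that LigD showed no detectable activity on this substrate without free metal, which would not establish a need for a partner. Next week, add reactions with manganese or magnesium replacing EDTA, with and without the gap-filling nucleotide. Give each a matched LigD-free control, since metals can alter background dRP loss.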